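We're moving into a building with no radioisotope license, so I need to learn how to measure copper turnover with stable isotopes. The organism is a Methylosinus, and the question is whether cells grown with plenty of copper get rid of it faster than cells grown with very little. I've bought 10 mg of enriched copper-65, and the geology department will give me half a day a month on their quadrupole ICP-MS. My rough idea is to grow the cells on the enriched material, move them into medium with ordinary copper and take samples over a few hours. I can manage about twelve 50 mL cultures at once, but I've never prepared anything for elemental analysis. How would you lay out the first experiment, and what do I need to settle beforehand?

Your plan works, provided you measure the amount of copper-65 leaving the cells. The isotope ratio alone will fall through uptake of ordinary copper, even with no export.

I'd grow three cultures at 0.2 µM copper-65 and three at 10 µM, for at least five doublings. Wash in copper-free medium, then split each between 10 µM ordinary copper and no added copper, giving twelve flasks at matched density. The second chase matters because starved cells will take up copper avidly, although it allows label to be recaptured. Keep methane and air supplied, and take 5 mL at 0, 0.5, 2, 4, 8 and 24 hours, recording OD.

Spin each sample, save the supernatant, and wash the pellet once with cold buffer containing 1 mM EDTA and once without. Digest in 0.2 mL of trace-metal nitric acid at 80 °C until clear, in a fume hood with caps loose, then dilute to 5 mL. Filter and acidify the supernatants. Use acid-washed plastic, and carry three blanks through everything.

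Calculate excess copper-65 as the amount of 65 minus 0.446 times the amount of 63. Express it per mL of culture so growth doesn't mimic loss, and compare both the fraction and amount released. Label lost from pellets should appear in the medium. Track total copper (63 plus 65) per OD too, since a large influx could dilute the internal label and slow its loss without export falling. If the total soars and release is slower than with no added copper, try a weaker chase.

Beforehand, check that 10 µM is well below the level that inhibits growth of cells from either condition, since the chase is also a copper dose. Ask the geologists about helium collision mode, since sodium and magnesium create interferences at 63 and 65, and agree on an internal standard, a natural copper standard for mass bias, and sample capacity. Seventy-two pellets may fill your slot, but the acidified supernatants will keep. Check your isotope's form too, as metal or oxide needs dissolving in nitric acid. Supply is ample, at about 33 µg per high-copper flask.

Spend the first session on blanks, medium and trial pellets. Background copper is likeliest to spoil the low condition, so if those pellets aren't ten times the blank, take fewer, larger samples.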